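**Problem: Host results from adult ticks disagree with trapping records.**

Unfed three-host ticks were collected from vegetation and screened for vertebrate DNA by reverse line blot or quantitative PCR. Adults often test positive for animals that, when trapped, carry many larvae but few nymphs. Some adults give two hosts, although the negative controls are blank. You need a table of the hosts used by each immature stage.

**Likely cause:** The analysis treats adult detections as nymphal meals. DNA from the larval meal can remain in midgut cells across two molts. In laboratory-fed *Ixodes ricinus*, it can account for something like half of adult detections. It may also appear alone when the later meal is missed, so restricting the analysis to single-host adults will not help.

**Remedy:**

1. Change the label on all adult results to "larval or nymphal meal, stage unresolved." This is the most important correction. Do not use band intensity, cycle threshold or presumed preference to choose a stage.
2. Base the larval host table on questing nymphs, which have taken one meal. Base nymphal hosts on independent evidence, such as nymphs found on trapped animals.
3. Retain both hosts in a mixed adult once controls are clean and cross-hybridization is ruled out. Look for contamination or interrupted feeding above two hosts per adult or one per nymph.
4. Test extracts in triplicate. With so little template, expect repeat runs to disagree about a quarter of the time.
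5. Score each host once per tick. Keeping stages apart, calculate its share of detected meals as its detections over all host detections. Apply no correction for the DNA content of blood.

**Verification:** Tabulate detection rates and shares by collection date. Detection usually drops with time since molting, unevenly among hosts, which can imitate a seasonal host switch.

For any statement about nymphal feeding, calculate (A − fL)/(1 − f), where A and L are the host's shares in adults and questing nymphs, and f is the larval fraction of adult detections. This approximates the nymphal share if cohorts and detectability are comparable. Sweep f broadly, omitting values that yield negative shares, and withdraw any statement that fails within the remaining range.

**Caution:** Supporting data are few, and findings vary by laboratory. Do not adopt a fixed f. Check local carryover using adults fed different known blood at each earlier stage.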